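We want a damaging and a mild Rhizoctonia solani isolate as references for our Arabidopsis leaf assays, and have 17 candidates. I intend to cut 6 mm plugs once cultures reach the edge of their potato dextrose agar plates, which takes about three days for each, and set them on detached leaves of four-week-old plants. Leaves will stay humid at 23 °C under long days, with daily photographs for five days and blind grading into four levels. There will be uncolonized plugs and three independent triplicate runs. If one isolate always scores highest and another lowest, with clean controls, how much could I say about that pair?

Let's imagine we pick our pair, the blank plugs leave the leaves green, and the labels later prove misleading. What could we have missed? Blank plugs clear the agar and the handling, but they tell us nothing about differences between the living inocula.

The first candidate is growth rate. A slow fungus might reach little tissue in five days and look harmless, while a fast one looks aggressive. To put isolates at opposite ends of a four-level scale, though, we would need a substantial speed difference, and all 17 reach the plate edge in about three days. That is a crude clock, but it argues against any really sluggish isolate, and it means our plugs come from cultures of similar age. Growth at 23 °C could differ somewhat if the plates are incubated warmer, but probably not enough to create the extremes. If one isolate spreads faster specifically on leaf tissue, that is part of the aggressiveness we want to measure. The daily photographs will also show whether the mild one is merely a day behind.

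The other candidate is the leaf. Detachment and high humidity favour infection, and the plug feeds the fungus, so our ranking might not carry over to roots or intact plants. That would matter if we wanted a general virulence ranking, but we want references for leaf assays, and we are selecting them under those very conditions.

So we can take the result at face value. If the same isolates come top and bottom in all three runs, we have a reproducibly damaging and a reproducibly mild isolate on detached leaves of this Arabidopsis accession at 23 °C, and general growth vigour is an unlikely explanation. We can adopt them as references. We would not yet know the mechanism, whether the mild one is truly avirulent, or how either behaves on roots or other hosts.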